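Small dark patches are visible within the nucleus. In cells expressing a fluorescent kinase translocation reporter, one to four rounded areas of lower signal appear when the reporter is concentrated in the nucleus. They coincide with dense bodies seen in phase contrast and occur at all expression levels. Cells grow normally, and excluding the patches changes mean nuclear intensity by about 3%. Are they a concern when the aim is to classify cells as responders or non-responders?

No, they are not a concern. The patches are almost certainly nucleoli, which typically number one to four, look dense in phase contrast and partly exclude many fluorescent proteins. They stand out when the reporter is nuclear because the surrounding nucleoplasm becomes brighter.

A 3% difference in nuclear intensity is small beside a typical translocation response, and it partly cancels when each cell is compared with its own baseline. Only cells already sitting at the threshold could change class, so keep the nucleoli in the measurement and carry on.

For the classification itself, a few choices help:

- Segment on a separate nuclear marker if available, and fill holes in the mask so that nucleoli are treated the same way in every frame and never counted as cytoplasm.
- Use the cytoplasmic to nuclear ratio, taking the cytoplasm from a narrow ring starting a pixel or two outside the nucleus. Mean intensity is fine, although the median is even less sensitive to small dark areas.
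- Set the responder threshold from vehicle controls analyzed identically, for example at the 95th percentile of their change from baseline.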